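I would have read the slow dimming of a running mouse's cortex as neural suppression. Yet calcium-insensitive fluorescent protein can dim too, perhaps because blood absorbs more of the light, and an earlier brightening possibly comes from vessel constriction. My note from this reading is that a signal's time course may belong to the surrounding tissue.

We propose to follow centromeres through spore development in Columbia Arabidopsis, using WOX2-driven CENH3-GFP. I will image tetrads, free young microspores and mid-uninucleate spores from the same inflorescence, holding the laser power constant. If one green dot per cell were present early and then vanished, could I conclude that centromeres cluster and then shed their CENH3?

I would likewise be assigning a change in brightness to the label while the specimen itself changes. Development takes the place of running, and a native fluorescent body takes that of blood, though it emits instead of absorbing. Meiocytes, tetrads and young microspores can show one green dot with no transgene, and it disappears at the mid-uninucleate stage. That alone could give my whole result, especially as WOX2 labelling would not have begun. I couldn't claim clustering or shedding.

Since other labs' findings vary, I'll run nontransgenic buds through the same stages and settings, to see whether their dots come and go alike. I'll also extend the series to late uninucleate spores. There the reporter has appeared and the lone nucleus is still decondensed, so that is where I'll count, expecting usually five dots per complete stack.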